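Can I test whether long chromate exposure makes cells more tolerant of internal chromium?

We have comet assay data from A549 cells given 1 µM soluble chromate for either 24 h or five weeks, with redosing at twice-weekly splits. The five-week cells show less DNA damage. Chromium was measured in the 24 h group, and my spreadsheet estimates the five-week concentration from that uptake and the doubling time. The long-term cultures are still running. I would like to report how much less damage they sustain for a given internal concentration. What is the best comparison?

Replace the spreadsheet estimate with a measurement before claiming tolerance. Your five-week cells may have less damage because they contain less chromium. Under continued exposure and passaging, A549 cells can hold only about a third of their first-day concentration, even while growing more slowly. A constant-uptake model predicts a rise and can overshoot by around sixfold. Dividing damage by that prediction could create the entire apparent effect.

Start with the cultures you have. Measure them weekly over two weeks to establish that the level is steady, standardising density, medium volume and hours since the last dose. Convert each chromium amount to a concentration by dividing by total cell volume, which is the count multiplied by the mean volume. Something around 60–100 µM is a reasonable expectation, so prepare standards corresponding to roughly 20–400 µM in the cells, centred near 90 µM.

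Next, remove the untreated background from the chronic and acute readings. Your provisional one-day dose is 1 µM × chronic reading / acute reading, which may be near 0.35 µM. Run a 24 h series at 0.1, 0.2, 0.35, 0.5 and 1 µM, with cells as dense as the chronic ones at harvest. Read the matching dose from that curve, since simple proportionality may fail at the low end.

Now repeat the comet assay on both groups with their own untreated controls, and confirm equal chromium in sister flasks. Collect extra samples a day after feeding and just before refeeding, because damage could reflect an earlier peak. Check the used medium for depletion too. Less damage at equal measured burden would be consistent with tolerance.

Do not just correct your old data by a factor of three. That figure has little independent support, its cause is unknown, and it may shrink at equal density or change with the feeding routine.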